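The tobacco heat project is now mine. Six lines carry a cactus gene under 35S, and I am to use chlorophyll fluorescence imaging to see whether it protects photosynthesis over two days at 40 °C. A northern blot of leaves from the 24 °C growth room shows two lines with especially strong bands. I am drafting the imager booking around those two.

Every lane on that blot came from an unheated plant. Stress can deplete even a 35S-driven transcript, which could hide protection. Whether heat does so here needs checking. I will blot all six lines and wild type, heated and unheated, using three independent pools each, harvested within the imaging window. After normalizing unsaturated bands to a loading reference unaffected by heat, I will choose the strongest lines at 40 °C and report each heated-to-unheated ratio. If the transcript falls across lines, finding no protection will leave the gene's value unsettled.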